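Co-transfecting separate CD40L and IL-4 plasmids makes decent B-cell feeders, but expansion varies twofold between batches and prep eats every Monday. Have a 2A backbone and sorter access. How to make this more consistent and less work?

I'd make a stable CD40L line, freeze a large batch of ready-to-use feeders, and add recombinant IL-4. That removes the weekly transfection and fixes the cytokine dose.

Introduce CD40L by lentivirus, or transfect and select, ideally in 3T3 or L cells, which adhere well. Sort single cells for surface CD40L, then compare six to twelve clones by B-cell expansion, since the brightest isn't always best. A twice-sorted pool is quicker but drifts more.

Expand the winner and arrest it by irradiation (typically 50 to 100 Gy, depending on the line) or mitomycin C (10 µg/mL for two to three hours, washed thoroughly). Freeze single-use vials, confirm the arrest, and test each lot against the same frozen B cells. Monday then becomes thawing and plating a fixed number, with species-matched IL-4 at about 10 ng/mL.

If cytokine cost matters, build CD40L-2A-IL-4 in your backbone, removing CD40L's stop codon and keeping IL-4's signal peptide. CD40L goes first because a type II membrane protein placed after a secreted one can nearly vanish from the surface while secretion looks normal. The 2A tail on its receptor-binding end is probably the smaller risk, but pairs may differ, so check CD40L staining and B-cell expansion against your co-transfection. If either falls short, use CD40L-IRES-IL-4 or a second selectable vector. Whichever you use, screen clones by IL-4 ELISA as well.

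While the line grows, freeze one large co-transfected batch to get your Mondays back straight away.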